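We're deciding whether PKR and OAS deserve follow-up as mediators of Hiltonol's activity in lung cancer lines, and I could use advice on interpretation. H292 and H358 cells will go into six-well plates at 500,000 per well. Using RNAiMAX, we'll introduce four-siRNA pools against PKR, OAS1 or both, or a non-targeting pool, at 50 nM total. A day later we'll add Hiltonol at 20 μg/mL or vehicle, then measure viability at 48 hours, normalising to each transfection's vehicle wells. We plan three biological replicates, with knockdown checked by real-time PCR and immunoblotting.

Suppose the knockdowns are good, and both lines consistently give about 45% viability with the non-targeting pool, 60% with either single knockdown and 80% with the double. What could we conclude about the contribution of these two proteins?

My first thought is that siRNA is itself double-stranded RNA, and that lipid delivery can slow growth or prime interferon responses. Could that imitate a rescue? The non-targeting wells receive the same lipid and total RNA, and each transfection is normalised to its own vehicle, so shared toxicity and priming are accounted for. To explain a rise from 45% to 80%, the targeting pools would have to alter Hiltonol sensitivity specifically. Badly depleted vehicle wells could distort the ratios, so I'd glance at their raw values, but I have no reason to expect that.

Next I wonder about sequence-specific off-target effects. Pooling four siRNAs dilutes each one's contribution, although the same off-target could recur in both lines. Still, two unrelated pools would each have to protect by accident, while their intended targets are established dsRNA sensors that inhibit translation and promote RNA degradation. On-target protection is much likelier. Nor does the double knockdown benefit from extra siRNA, since the total is fixed.

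Now I'll work through the numbers. Viability loss falls from 55 points to 40 with either knockdown and to 20 with both. Each single therefore removes about 27% of the effect, and the double about 64%. Each single also improves viability 1.33-fold, and applying that twice to 45% gives 80%. That is just what independent contributions would predict, so I wouldn't claim synergy.

I'd conclude that PKR and OAS1 each contribute to Hiltonol's effect in both lines, together accounting for roughly two-thirds of the viability loss under these transfection conditions. The remainder could reflect residual protein, other OAS family members, or sensors such as MDA5 and TLR3. Both deserve follow-up, and I'd start with independent siRNAs or knockouts, eIF2α phosphorylation, RNase L-mediated rRNA cleavage, and an assay separating death from growth arrest.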